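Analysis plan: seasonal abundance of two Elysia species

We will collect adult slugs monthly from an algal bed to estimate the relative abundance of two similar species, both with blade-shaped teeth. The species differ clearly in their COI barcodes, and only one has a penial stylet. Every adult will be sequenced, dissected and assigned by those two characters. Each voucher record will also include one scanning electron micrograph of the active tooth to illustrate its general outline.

A single tooth can mislead when it is used to declare a radula smooth, because smooth and finely denticulate edges can coexist in one animal, as they do in Elysia aowthai. Such a claim would require an SEM search of both limbs.

Our assignments depend on barcodes and the stylet, so denticles overlooked on other teeth could not change any identification or abundance estimate. We will therefore take the one routine micrograph per voucher, caption it as the active tooth, and calculate monthly species proportions as planned.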